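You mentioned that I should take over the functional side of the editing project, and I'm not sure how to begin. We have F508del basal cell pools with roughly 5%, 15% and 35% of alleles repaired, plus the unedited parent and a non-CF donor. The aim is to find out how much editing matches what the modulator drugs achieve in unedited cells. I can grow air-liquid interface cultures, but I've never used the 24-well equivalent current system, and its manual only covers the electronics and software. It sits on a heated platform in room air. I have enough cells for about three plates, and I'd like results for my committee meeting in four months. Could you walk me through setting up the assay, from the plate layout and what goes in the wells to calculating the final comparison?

Run three independently seeded plates, leaving time for four weeks of differentiation and practice on spare cultures.

1. Scatter six groups across each plate, four wells each: three edited pools, non-CF, parent with vehicle, and parent with 48 hours of 3 µM elexacaftor/10 µM tezacaftor. Match DMSO throughout.
2. Equilibrate for 30 to 60 minutes at 37°C in bicarbonate-free, HEPES-buffered medium, pH 7.4, on both sides. Include sodium and phosphate (in saline, 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, reducing KCl to match). Omitting either can lower drug-rescued F508del current relative to wild-type, understating the editing needed.
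3. Record baseline, then plateaus after benzamil (10 µM), forskolin (10 µM), ivacaftor (1 µM) and CFTRinh-172 (20 µM).
4. Divide voltage by blank-subtracted, area-corrected resistance to get current.
5. Plot forskolin responses against editing, remeasured after differentiation. Interpolate where they match the treated parent's forskolin plus ivacaftor response, treating plates as replicates and confirming specificity with the inhibitor.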